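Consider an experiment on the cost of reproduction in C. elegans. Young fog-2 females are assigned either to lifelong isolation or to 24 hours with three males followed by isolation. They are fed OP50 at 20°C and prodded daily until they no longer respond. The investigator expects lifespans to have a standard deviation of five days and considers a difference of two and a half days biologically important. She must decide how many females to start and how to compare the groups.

The usual approach is to calculate the deaths required and add about a tenth, perhaps with extra virgins in case they leave the agar seeking mates. That margin comes from self-fertile hermaphrodites and is several times too small for these females.

Virgins rarely desiccate on the wall, but over half can be lost when the intestine ruptures through the vulva. Retained oocytes are a possible, untested explanation. Mating almost eliminates rupture, yet even a single day provides sperm that can outlast the egg-laying system, so about half of mated females die from internal hatching. **Expect only 40–45% of either group to die of old age.**

First, find the age-related deaths needed for 80% power at two-sided 5% significance, using 16 × (standard deviation / difference)². In this example, 16 × (5/2.5)² = 64.

Second, divide by retention. A value of 0.40 calls for 160 females per group, and a cautious 0.33 calls for 194. This correction matters more than any other.

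Third, provide for unsuccessful matings. If roughly 30% fail, obtaining 160 mated females takes about 230 pairings.

Fourth, define rupture before scoring begins, and note when and why each animal is lost. The rates above have a narrow evidence base, and other laboratories' experience is mixed. Temperature, food, handling and the feminizing mutation may all matter. Check them with a pilot continued to the last death, so that late ruptures are seen.

Finally, tabulate exclusions by cause within each group. Two groups that each lose half may look balanced although they have been filtered in different ways. State that lifespan among the remaining animals is conditional on avoiding rupture and hatching. Censoring does not necessarily remove this bias, so also run the comparison with both events treated as deaths, and report whether the conclusion changes.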